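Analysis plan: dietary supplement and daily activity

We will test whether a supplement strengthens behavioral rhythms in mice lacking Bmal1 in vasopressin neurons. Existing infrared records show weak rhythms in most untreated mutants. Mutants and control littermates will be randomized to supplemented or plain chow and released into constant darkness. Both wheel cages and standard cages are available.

The primary outcome will be the fraction of mice rhythmic on days 22–28 of darkness, compared between diets within each assay. The existing infrared records will not serve as a baseline for running. Although this genotype generally keeps a weak home-cage rhythm, its wheel rhythm usually disappears after 10–20 days. Sample sizes will therefore assume that only a small minority of untreated runners remain rhythmic, with no benefit from exercise.

Each mouse will receive separate chi-square periodograms for days 1–7 and 22–28, using one significance threshold. A single 28-day test could count an animal whose rhythm had faded as a treatment success. We will verify losses on actograms, confirm adequate running, and require control littermates to score as rhythmic in both windows. Agreement on period between assays, as seen in robustly rhythmic mutants, will not justify pooling persistence scores.

Because evidence is limited and differs among laboratories, we will check our assumption in the plain-chow groups, recording motion in both cage types.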